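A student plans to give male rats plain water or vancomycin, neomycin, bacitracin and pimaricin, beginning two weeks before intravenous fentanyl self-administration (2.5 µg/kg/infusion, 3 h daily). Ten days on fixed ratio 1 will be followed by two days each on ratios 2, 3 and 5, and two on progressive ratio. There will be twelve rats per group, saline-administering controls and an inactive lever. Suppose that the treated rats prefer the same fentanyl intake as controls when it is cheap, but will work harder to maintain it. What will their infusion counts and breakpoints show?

I'll start by separating how much drug a rat wants from how hard it will defend that amount. On fixed ratio 1, each infusion costs one press, so intake mostly reflects the preferred level. As the ratio rises, holding that intake takes two, three and then five times as many presses. A more motivated rat makes up more of that difference.

What gives me pause is that price rises with time, so tolerance or continuing microbiome change could masquerade as an effect of effort. To do so, it would have to affect the groups differently, stay hidden through ten days of fentanyl, and then emerge over the next six to eight. Both groups follow the same sequence with similar early exposure, so shared tolerance largely cancels. The antibiotics will also have been running for 24 days before the first ratio increase, whereas the main bacterial depletion takes days. I think a late divergence is unlikely to dominate, and it would imply a change in preferred intake, which the supposition excludes. A brief return to ratio 1 at the end would check it.

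I also wonder whether extra pressing could be general activity, but that should show up on the inactive lever or in the treated saline rats, so the design covers it.

I therefore expect similar infusion counts in the two fentanyl groups on ratio 1. As the requirement rises, controls should lose more infusions, while treated rats increase their pressing and stay nearer their baseline. The gap may be small at ratio 2 and should be clearest at ratio 5, reflecting better maintained intake without any need to exceed baseline. On progressive ratio, treated rats should earn more infusions and reach higher breakpoints, with saline and inactive-lever responding remaining low.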